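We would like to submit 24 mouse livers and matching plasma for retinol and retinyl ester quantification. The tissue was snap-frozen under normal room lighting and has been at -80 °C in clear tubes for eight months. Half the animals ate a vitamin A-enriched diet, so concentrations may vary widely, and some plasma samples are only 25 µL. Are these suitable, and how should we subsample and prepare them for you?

Yes, these should be suitable. Retinol and retinyl esters keep well for eight months at -80 °C, and brief room lighting is unlikely to have mattered much. Please tell us about any thawing or sunlight exposure, and protect the tubes with foil from now on.

For liver, cut 30 to 50 mg on dry ice under dim or yellow light, using the same lobe where possible because vitamin A is unevenly distributed. Put each piece in a prechilled amber or foil-wrapped tube, record its exact frozen weight, and keep a backup. Please don't homogenise it or add buffer.

Send the plasma frozen in its original tubes to avoid transfer losses, with volumes and any haemolysis noted. Generally, 25 µL is enough for one retinol measurement, but esters may fall below the quantification limit, especially in fasted controls. If plasma esters are essential, flag this so we can consider LC-MS/MS or, at the cost of individual values, pooling within groups.

Ship everything on dry ice with a list of animal IDs, diets, dietary vitamin A levels and fasting status. The wide concentration range is manageable by diluting liver extracts, provided we know which animals were supplemented. Include whole liver weights if you would like total hepatic stores.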